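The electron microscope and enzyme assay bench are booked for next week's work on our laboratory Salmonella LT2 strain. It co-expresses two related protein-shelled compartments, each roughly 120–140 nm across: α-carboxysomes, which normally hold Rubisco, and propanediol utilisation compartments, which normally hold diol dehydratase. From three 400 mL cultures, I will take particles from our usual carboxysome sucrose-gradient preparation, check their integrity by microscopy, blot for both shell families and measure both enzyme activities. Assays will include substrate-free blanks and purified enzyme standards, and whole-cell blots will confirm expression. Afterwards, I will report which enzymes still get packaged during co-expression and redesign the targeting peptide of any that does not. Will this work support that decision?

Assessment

A redesign would be triggered by an enzyme missing from the purified particles, so we need to ask what else could make it go missing. Failed expression should show in the whole-cell blots. A failed assay should show in the purified standards, while the blanks cover background activity. Neither is likely to mislead us.

Could free enzyme masquerade as packaged enzyme? Rubisco and diol dehydratase are roughly a tenth the diameter of a compartment. At comparable density, sedimentation speed scales with diameter squared, so soluble enzyme should travel around a hundred times more slowly and stay well clear of the particle band.

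The harder question is whether both compartments reach that band. Their similar diameters suggest they might, but sedimentation also depends on density and shape, and recovery depends on surviving the lysis, buffers and spins. Our preparation was tuned for carboxysomes, which are tightly filled with Rubisco. Propanediol compartments have different cargo and shells, so they could band elsewhere, break open or leave in a discarded fraction. Related shell proteins may also mix during co-expression, producing particles that behave like neither parent.

We could then see intact particles with Rubisco but no dehydratase, although dehydratase was packaged perfectly well inside the cells. Microscopy would show only the survivors. Even finding both shell families would not settle it, because propanediol shell proteins might be incorporated into carboxysomes while the loaded propanediol compartments went elsewhere. Three cultures would simply repeat the same selection, and we would risk redesigning a peptide that works.

As it stands, I am fairly sure the work cannot justify a redesign from a negative result. We should follow both activities and both shell families from the lysate through every pellet, supernatant and gradient fraction, alongside a culture making only propanediol compartments to show that they survive the procedure. A targeting peptide becomes a reasonable suspect only if its enzyme stays soluble while the matching shells are recovered intact.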